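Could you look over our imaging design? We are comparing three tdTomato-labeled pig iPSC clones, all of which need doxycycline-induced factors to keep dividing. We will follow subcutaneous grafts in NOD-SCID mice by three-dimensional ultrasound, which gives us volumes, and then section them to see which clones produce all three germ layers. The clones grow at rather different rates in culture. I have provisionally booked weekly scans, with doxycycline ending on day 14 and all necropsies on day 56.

A brief induction followed by a long, fixed differentiation period is the customary design, but it assumes that engrafted cells can sustain themselves. Yours may regress as soon as the factors switch off, losing close to nine tenths of their volume in a week. A slow clone could then appear to lack potency simply because it had little tissue to spare. I would give every mouse its own schedule.

1. Leave the cells in 2 µg/mL doxycycline up to collection, then inject 1.5 million subcutaneously without matrix. Assign six or more mice to each clone, as half may never grow a mass.
2. Put 2 mg/mL doxycycline in the bottles from day zero. Scan matching untreated groups for the full duration.
3. Hold each treated animal on the drug until its graft nears 10 mm, provided welfare limits allow. This is the essential change. For a sphere, V = πd³/6, so the target is about 520 mm³. Check the longest axis too, and reserve around seven weeks for growth.
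4. Move that animal to plain water and measure daily. Weekly scans could miss most of the decline.
5. Collect the graft on the seventh day off. Bring this forward if its diameter halves, which means one eighth of its volume at withdrawal, or reaches 5 mm, about 65 mm³. Do not hold out for a rebound.
6. Pair routine histology with βIII-tubulin, smooth muscle actin and SOX17 staining, and credit a lineage only in tdTomato-positive cells.

Keep the bookings flexible, because these intervals are poorly established across lines and a clone may not grow at all. If you want better-developed structures, scan some additional mice through a longer withdrawal and let their curves set the endpoint. Describe successful clones as capable of three-lineage differentiation after transgene-supported growth. Whether they are completely reprogrammed remains a separate question.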